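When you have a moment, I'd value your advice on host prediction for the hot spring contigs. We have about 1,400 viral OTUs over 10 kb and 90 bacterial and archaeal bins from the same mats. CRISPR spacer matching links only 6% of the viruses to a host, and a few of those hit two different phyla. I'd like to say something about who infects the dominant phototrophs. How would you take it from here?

I'd work outward from the phototrophs. CRISPR arrays often fail to assemble or bin, so 6% is unsurprising. Identify repeats in your phototroph bins and close relatives, then recover their spacers from raw reads with Crass or MetaCRAST. Accept near full length matches with at most one mismatch, treating two or three as tentative.

Next, run iPHoP with your bins added to its database, keeping scores of 90 or above. Look for support from prophages with host flanks, shared tRNAs and cyanophage genes such as nblA or psbA.

For the hits spanning phyla, check for misbinned arrays and low complexity spacers, and leave unresolved cases unassigned.

Report links by strength of evidence. If key phototrophs still lack viruses, try Hi-C on fresh mat.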